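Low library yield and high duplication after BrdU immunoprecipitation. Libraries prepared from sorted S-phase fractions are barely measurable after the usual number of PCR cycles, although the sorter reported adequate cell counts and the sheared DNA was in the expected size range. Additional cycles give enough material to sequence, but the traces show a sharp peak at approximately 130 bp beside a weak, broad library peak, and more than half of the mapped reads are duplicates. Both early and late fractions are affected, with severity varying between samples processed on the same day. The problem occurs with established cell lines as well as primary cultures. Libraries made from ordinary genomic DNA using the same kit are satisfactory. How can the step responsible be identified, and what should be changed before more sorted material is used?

The likeliest cause is too little ligatable DNA. The 130 bp peak is adapter dimer, and the duplicates reflect few starting molecules. Check the order of steps first, because BrdU immunoprecipitation yields single-stranded DNA, which standard kits cannot ligate efficiently. If ligation follows the pulldown, move it before denaturation or use a single-stranded library kit.

If adapters already go on first, suspect poor pulldown, then cleanup losses. Label an unsorted culture with 100 µM BrdU for two hours and process DNA amounts matching a sorted fraction, alongside an unlabelled control. Save aliquots after extraction, ligation, immunoprecipitation and cleanup. Genomic qPCR shows where DNA disappears, while adapter-primed amplification and a trace show whether inserts were ligated.

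If labelled DNA is recovered little better than the control, denature at 95°C for five minutes, chill immediately on ice, and titrate fresh antibody. If losses occur during extraction or cleanup, use low-binding tubes, complete the proteinase K digestion and avoid overdrying beads.

Dilute the adapter as recommended for low input, remove dimers with a 0.8 to 0.9× bead cleanup, and set cycle numbers by qPCR, since extra cycles cannot restore complexity. Return to sorted material once the mock samples give clean libraries, ideally using at least 20,000 cells per fraction and pooling sorts if necessary.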